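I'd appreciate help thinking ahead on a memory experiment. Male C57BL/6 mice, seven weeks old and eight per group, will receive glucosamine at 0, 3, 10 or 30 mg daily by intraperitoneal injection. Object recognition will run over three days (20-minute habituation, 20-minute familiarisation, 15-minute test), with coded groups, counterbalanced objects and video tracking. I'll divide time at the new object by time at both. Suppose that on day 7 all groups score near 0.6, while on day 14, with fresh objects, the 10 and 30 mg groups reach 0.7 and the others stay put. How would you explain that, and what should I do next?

A score of 0.5 means no preference, so 0.6 suggests modest recognition and 0.7 a stronger preference for the new object. Before calling that memory, I would consider whether the injections had made the mice sluggish or hyperactive. Your index divides by total object time, however, so exploring both objects more or less leaves it unchanged. Activity would have to change enough to alter learning during familiarisation, or leave so little exploration that the ratio became unreliable. Sessions of 20 and 15 minutes give ample opportunity, and your tracking will already show distance travelled and total exploration. Sluggishness would also be more likely to weaken recognition than improve it.

Coding and counterbalancing deal with observer and object bias, while the zero-dose group shares the injections, handling and repeat testing. Its steady score argues against practice or easier objects explaining the rise.

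Analyse individual mice with a dose-by-day repeated-measures model and corrected comparisons against control, since eight per group gives limited precision for a difference of 0.1. If that supports the pattern, the best explanation is that glucosamine improves object recognition memory, with the benefit emerging between one and two weeks at 10 mg and no obvious further gain at 30 mg. Next, replicate 10 mg against vehicle in a fresh cohort, add an object location task, and collect hippocampus and perirhinal cortex to examine plasticity markers such as BDNF and phosphorylated CREB.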